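Complementation is meant to prove a gene's role by putting it back into a mutant. When the gene is switched on with arabinose, however, that sugar alone can restore a bacterial metabolic mutant's lost trait, by an unknown route. Only a sugar-fed mutant carrying an empty plasmid exposes this.

Tests of gene-activating domains in malaria parasites have a similar difficulty. Each candidate is attached to a DNA-binding protein, which can itself turn on the reporter, so an idle domain may appear active. In each method, the means of deploying a component can imitate the component.

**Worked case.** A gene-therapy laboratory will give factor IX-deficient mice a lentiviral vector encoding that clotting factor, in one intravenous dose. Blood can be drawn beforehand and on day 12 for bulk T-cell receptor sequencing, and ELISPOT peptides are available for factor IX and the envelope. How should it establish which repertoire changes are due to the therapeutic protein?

The means of deployment is now the vector preparation, whose proteins and residues probably stimulate T cells themselves. A simple before-and-after analysis would blame factor IX for those expansions, and might condemn a tolerable protein.

In mouse vaccination, empty lentiviral vector can shrink diversity approximately tenfold, as the antigen-bearing version does, even where ELISPOT heavily favours the antigen. The size with this dose and route must be measured. Give a second group empty vector, produced and administered identically, and sequence both groups at both times to equal depth. Attribute to factor IX only the change beyond that in controls. Include the summed frequency of clones above 1%, and V/J biases recurring only in treated mice, since these may distinguish the groups better than diversity.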